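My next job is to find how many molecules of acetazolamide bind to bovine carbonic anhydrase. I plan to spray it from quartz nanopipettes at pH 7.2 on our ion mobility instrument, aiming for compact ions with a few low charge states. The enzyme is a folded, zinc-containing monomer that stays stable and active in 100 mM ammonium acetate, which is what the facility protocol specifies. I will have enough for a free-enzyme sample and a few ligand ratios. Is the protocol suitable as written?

Wanting compact ions from a nanopipette makes me think about ionic strength. With acetylated α-synuclein, a disordered protein with oppositely charged ends, more salt can give higher charges and more extended ions, probably by screening attraction between those ends. For a chain like that I would begin at 20 mM ammonium acetate.

Carbonic anhydrase, though, has a stable fold around a packed core. Its compactness does not depend on two floppy ends finding each other, and my question is a stoichiometry read from mass. Ordinary ammonium acetate is right for this, and salt can even make ions of folded proteins more compact. My steps are the usual ones.

1. I will exchange the enzyme into 100 mM ammonium acetate at pH 7.2 to remove nonvolatile salts, then measure its concentration by absorbance.

2. I will prepare about 5 µM enzyme alone and with half, one and two equivalents of ligand. Every tube gets the same buffer and the same amount of any cosolvent, followed by time to equilibrate.

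3. I will calibrate the mass scale and spray the free enzyme first, expecting about 29 kDa with its zinc retained.

4. I will keep the source and collision voltages just high enough to resolve the peaks, since harsh settings can knock off a bound ligand. Those settings will stay fixed across the samples.

5. I will deconvolute each spectrum, subtract the free-enzyme mass from the complex mass, and divide by the ligand mass of about 222 Da.

6. I will check that the bound peak grows as ligand is added. Weak extra additions that appear only with excess ligand may be nonspecific, so I will not count them as sites without further evidence.

Nothing here calls for a lower buffer concentration or a salt series. I will run the protocol as written at 100 mM.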